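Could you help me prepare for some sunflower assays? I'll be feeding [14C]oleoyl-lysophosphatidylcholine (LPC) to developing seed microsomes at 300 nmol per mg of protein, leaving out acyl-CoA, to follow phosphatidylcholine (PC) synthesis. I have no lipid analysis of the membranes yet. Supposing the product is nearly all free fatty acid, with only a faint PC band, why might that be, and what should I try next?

I'd test the dose first. Safflower microsomes make mostly PC from LPC supplied near their own level, but can release mostly fatty acid from a large excess. The evidence is sparse and the cause unknown, with saturation and detergent action both possible. Sunflower may or may not behave similarly.

Measure your endogenous LPC and compare one and ten times that with your planned dose, or try 10 and 100 nmol/mg meanwhile. Fix protein, include heated blanks and stop before substrate runs out. Report PC with and without diacylglycerol, its probable product. If the split changes, work near the pool and report that. Otherwise, keep your dose.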